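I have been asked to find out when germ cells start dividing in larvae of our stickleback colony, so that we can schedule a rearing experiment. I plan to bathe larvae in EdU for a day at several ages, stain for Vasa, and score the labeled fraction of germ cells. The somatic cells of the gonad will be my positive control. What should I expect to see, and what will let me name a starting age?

Most people would pick the first age with labeled germ cells and call everything earlier quiescent. But in larval zebrafish, EdU immersion can leave multiplying germ cells blank while the soma beside them labels well. Results differ between labs, and for stickleback this is only a risk, so I need to check it here.

I can expect labeled soma to tell me that EdU got in and detection worked. It cannot tell me that a dividing germ cell would label.

I will therefore count Vasa-positive cells through whole gonads of untreated siblings at each age, including one when numbers clearly climb. I will also stain unexposed larvae for phospho-histone H3 (pHH3), using tyramide amplification and a no-primary control, and score germ cells with signal throughout the nucleus. That percentage can be high in zebrafish, but I should not count on the same here.

If germ cells label reliably during growth, I will keep EdU. If they stay blank while their numbers rise, I will take the starting age from counts and pHH3.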